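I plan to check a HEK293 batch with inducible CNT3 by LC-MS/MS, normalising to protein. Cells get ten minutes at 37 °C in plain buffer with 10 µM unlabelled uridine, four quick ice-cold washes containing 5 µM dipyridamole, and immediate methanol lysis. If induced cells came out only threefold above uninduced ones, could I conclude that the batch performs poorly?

People will ask whether induction reduced your cell numbers, but protein normalisation covers that. What caught my eye was an efflux blocker in an assay of cell contents, since a closed outlet can let a pool grow. During uptake, dipyridamole raises uridine controls almost fourfold and induced signals about twofold, possibly through trapping. That is why 50 nM nitrobenzylthioinosine is the better starting inhibitor for uridine.

Such a build-up needs time with warm, active cells. Yours meet the drug only in brief, ice-cold washes, when it can merely help preserve what is already inside. Your uptake is uninhibited, which normally gives around twentyfold. So yes, a reproducible threefold would indicate a poorly performing batch. Keep the protocol and read the ratio as usual.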